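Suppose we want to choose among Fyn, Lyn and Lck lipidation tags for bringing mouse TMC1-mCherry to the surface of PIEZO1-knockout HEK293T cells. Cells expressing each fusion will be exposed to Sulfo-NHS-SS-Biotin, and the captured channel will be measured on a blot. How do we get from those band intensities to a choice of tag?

Band intensity is roughly surface amount multiplied by labeling efficiency, plus background. When efficiency is low, successful and failed delivery both approach background. Fyn-tagged mouse TMC1 does label weakly here despite reaching the surface, possibly because its lysines are inaccessible.

We therefore need a measure independent of labeling. In confocal images with EGFP-CAAX, calculate the Manders coefficient by dividing marker intensity overlapping mCherry by total marker intensity. Compare every fusion with untagged, retained TMC1. Because overlap is not an amount, advance tags that raise it and also increase TMC1 in isolated plasma membranes.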